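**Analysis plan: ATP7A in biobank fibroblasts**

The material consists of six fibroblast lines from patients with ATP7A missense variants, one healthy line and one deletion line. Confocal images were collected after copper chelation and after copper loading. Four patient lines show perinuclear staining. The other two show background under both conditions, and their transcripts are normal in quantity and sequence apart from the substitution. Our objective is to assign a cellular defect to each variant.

The two unstained lines will be recorded as unresolved. Microscopy detects endogenous ATP7A poorly once it leaves the trans-Golgi network, so scoring them as null could mistake redistribution for loss. Because their RNA is normal, our working hypothesis will be dispersal.

Classification will depend on a Western blot of both lines alongside the healthy and deletion controls, normalised to total protein. A band comparable to the healthy control will be classified as failure to concentrate in the Golgi. A weak or absent band will be classified as reduced protein and investigated for instability.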